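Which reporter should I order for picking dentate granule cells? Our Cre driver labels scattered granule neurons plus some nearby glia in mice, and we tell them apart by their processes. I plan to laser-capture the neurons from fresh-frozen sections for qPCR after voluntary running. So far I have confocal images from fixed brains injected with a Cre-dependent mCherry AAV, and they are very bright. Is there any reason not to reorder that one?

**Accepted answer:** Order Cre-dependent eNpHR3.0-YFP or ChR2-YFP instead. Free mCherry disappears within seconds to minutes when an unfixed section thaws and air-dries, apparently escaping through damaged membranes. Your fixed images cannot reveal that. YFP attached to a multipass membrane protein keeps outlining somata and dendrites through drying, ethanol and xylene. Farnesylated GFP is lost too, and a nuclear label won't show processes.

1. Read the vector map. The fusion must be direct, since a 2A or IRES leaves the fluorophore soluble.
2. Titrate the virus to label roughly 10% of cells, or neighboring dendrites will merge.
3. Take one unfixed brain through everything below, using your own slides and microscope. The evidence for retention is only qualitative.
4. Section at 10–12 µm and air-dry for five minutes.
5. Just before capture, use 75%, 95% and 100% ethanol for 30 seconds apiece, followed by one minute of xylene.
6. Recognize neurons by their dendrites at about 40× and lift the somata before they bleach.
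7. Lyse each batch within about an hour, combining 100–300 somata per sample on one column. Expect 2–3 pg of RNA per soma, so amplify with a low-input kit.
8. Collect unlabeled neighbors separately. Reporter mRNA can be around tenfold higher in your picks, though overlapping somata cause some contamination. Check neuronal and glial markers too.
9. Assess RNA integrity on a separate pool of several thousand cells.

Consider whether expressing a functional pump or channel could alter your running-responsive genes.

For projects needing only cell bodies, try the reporter you own first. Soluble tdTomato or EGFP can persist if you embed tissue fresh, barely warm sections onto precooled slides, and keep them frozen until a rapid pass through 70%, 95% and 100% ethanol and xylene. Dendrite visibility is untested that way, so your project calls for the fusion.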